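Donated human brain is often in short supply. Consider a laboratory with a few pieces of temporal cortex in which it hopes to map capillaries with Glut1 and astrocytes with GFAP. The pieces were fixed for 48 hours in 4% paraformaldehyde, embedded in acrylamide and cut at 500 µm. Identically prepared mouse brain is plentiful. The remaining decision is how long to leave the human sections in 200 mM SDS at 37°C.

Let antibody depth profiles in the mouse tissue set the time. Waiting for transparency is risky, because labeling tends to be best after one to two days and reaches less deeply by three, probably as SDS damages epitopes. DAPI and surface staining may still look normal.

Clear sections from three mice for one, two or three days, changing nothing else. Wash, then stain with 5 µg/mL antibody for only 18–24 hours, which keeps differences in penetration visible. Image the whole thickness at fixed settings. Segment each plane, subtract the mean intensity outside the mask from the mean inside, and find the depth where this signal drops to half its peak.

Choose a duration that gives deep, bright labeling for both Glut1 and GFAP. Brightness matters because tissue that has lost epitopes consumes less antibody and can appear better penetrated.

These timings rest on few antibodies, and experience differs between laboratories. Before committing the collection, use one human section to verify specificity and central labeling after a three-day stain. Long-fixed archival specimens need their own timing test.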